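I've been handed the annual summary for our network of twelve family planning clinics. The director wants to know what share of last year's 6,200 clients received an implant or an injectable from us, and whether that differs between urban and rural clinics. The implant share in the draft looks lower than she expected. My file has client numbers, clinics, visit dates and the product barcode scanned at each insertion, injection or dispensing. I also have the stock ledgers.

A low implant figure makes me think of unreported use. That arises when women answer an open question about what they do to avoid pregnancy and leave things out. Naming each method can then reveal a good deal of modern use, even doubling implant and injectable reports in some places. The evidence for that is mixed, so with interview data I would check it in a local pilot.

But these entries are barcodes scanned when the product was provided. Nobody had to recall or volunteer anything, and the director is asking only what we supplied. There is no answer for a prompt to improve, so an ordinary tabulation is right.

First, I'll restrict the file to last year, remove duplicate scans and map each barcode to its method.

Second, I'll reconcile product totals with the ledgers, as I would for any service report. Opening stock plus receipts, minus closing stock, transfers out and wastage, should match the units scanned. I'll query any gaps with the clinic.

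Third, I'll collapse visits to one row per client, with one flag for receiving an implant and another for receiving an injectable. A woman who had four injections counts once.

Fourth, I'll divide the number with each flag by all 6,200 clients. For the combined share, a woman with both flags also counts once. I have every client, so I need no sampling weights.

Fifth, I'll repeat the calculation by clinic and for the urban and rural groups, using each group's own denominator. Anyone who attended several clinics will be assigned to the first she visited.

Finally, I'll label the table as methods provided by our clinics during the year. If the ledgers agree and the implant share is still low, I'll report it as it stands.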